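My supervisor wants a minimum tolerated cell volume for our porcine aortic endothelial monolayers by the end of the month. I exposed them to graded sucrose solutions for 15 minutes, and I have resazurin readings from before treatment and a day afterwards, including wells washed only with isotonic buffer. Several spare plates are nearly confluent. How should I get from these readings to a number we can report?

A number reported now could blame shrinkage for damage that depends on the solute. Sucrose can harm adherent endothelial cells more than NaCl at the same nominal osmolality, so you cannot assume it isolates volume.

Use the spare plates to run both solutes together at matched, measured osmolalities, keeping buffer, timing and washes identical. Normalize each well's after/before signal to the isotonic controls. Pick an osmolality below the first appreciable decline in either series. Isotonic osmolality divided by that value gives the minimum relative osmotically active volume. Reports on this gap are mixed, so check its direction in your cells.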